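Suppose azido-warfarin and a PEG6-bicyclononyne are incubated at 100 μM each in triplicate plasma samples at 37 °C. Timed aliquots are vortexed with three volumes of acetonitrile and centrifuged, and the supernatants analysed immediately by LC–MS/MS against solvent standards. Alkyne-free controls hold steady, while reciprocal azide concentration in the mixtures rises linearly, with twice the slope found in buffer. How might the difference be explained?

For equal starting concentrations, a bimolecular reaction gives 1/C = 1/C₀ + kt, so the slope is the apparent rate constant. The steady controls exclude appreciable azide reduction or degradation by plasma alone. Substantial consumption of alkyne by plasma thiols would slow the reaction and bend the plot, contrary to the observation.

The workup deserves attention because measuring only a fraction f of the true concentration changes the slope to k/f, while leaving it linear and the controls steady. Warfarin binds albumin tightly and might be discarded with the pellet, but doubling the slope would require losing half of it. Three volumes of acetonitrile denature albumin and dissolve the released drug well, so losses that large are unlikely. Ion suppression relative to solvent standards could act similarly, although a twofold effect is unlikely for a well-retained analyte abundant enough to allow considerable dilution. The existing data test both possibilities: after dilution correction, the controls should read about 100 μM, whereas an artefact explaining the whole difference would make them read about 50 μM.

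Acetonitrile also does not chemically quench the cycloaddition. However, it dilutes both partners fourfold, and analysis is immediate. A short, consistent delay would shift the intercept slightly without changing the slope.

Provided the controls read near their nominal concentration, the likeliest explanation is a real, roughly twofold acceleration in plasma. Albumin, at roughly 600 μM, can bind most of the azido-warfarin and may also associate with the hydrophobic bicyclononyne, raising their local concentrations or providing a more favourable reaction environment. Binding need not hinder reaction if the azide remains accessible. The kinetics alone do not establish this mechanism, which could be tested by comparing buffer containing physiological albumin with protein-free plasma ultrafiltrate.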